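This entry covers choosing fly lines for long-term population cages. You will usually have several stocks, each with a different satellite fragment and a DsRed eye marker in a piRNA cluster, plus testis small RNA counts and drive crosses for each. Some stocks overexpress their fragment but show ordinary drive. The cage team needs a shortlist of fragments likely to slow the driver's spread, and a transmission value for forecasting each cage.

1. Discard no fragment until it has been retested without DsRed. The marker's strong promoter can hide suppression even when RNA counts are high, so you could throw away your best candidate. How often this happens is unknown.

2. Use Cre on loxP-flanked markers and then breed it out, or edit out other markers. Check by PCR, because the fragment must remain intact.

3. Repeat sequencing and crosses with background-matched parental, marked and excised lines, using at least ten sires each. This reveals whether the marker mattered. Use the cage's driver haplotype, because haplotypes respond differently.

4. Rank excised lines by D/(D + wN), lowest first. D and N count driver and non-driver offspring, and w is their ratio from heterozygous females, which corrects for survival.

5. Seek support by boosting the native satellite's RNAs. Accept Kipferl loss only after replicated sequencing finds more of those small RNAs in testes of the crossed genotype, since that rise is not assured. Never rely on it alone, as other repeats change.

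6. Hand over the excised stocks with their own transmission values, because marked values could overpredict the driver's spread.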